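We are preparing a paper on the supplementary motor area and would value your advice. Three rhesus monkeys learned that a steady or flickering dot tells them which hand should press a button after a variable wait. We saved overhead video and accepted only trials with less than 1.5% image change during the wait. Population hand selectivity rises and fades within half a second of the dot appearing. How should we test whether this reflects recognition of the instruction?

Most people would decode the hand from the spikes and take early success as recognition, but a slight lift or press of the cued hand could give the same result. Your acceptance rule allows such movements whenever they are small enough.

I would give the decoder the video first. Measure brightness and centroid position for each hand relative to frames preceding the dot. Keeping the monkeys separate and using only accepted trials, fit linear discriminants for the instructed hand across the cue and waiting periods. Cross-validate, then repeat with scrambled labels to see what chance produces. Examine whether either hand stirs around the time selectivity rises.

Then sort your animals by the outcome. Does the transient occur in any monkey whose video fails to predict the hand? That animal can support your interpretation, with the caveat that only electromyography would reveal isometric effort. If the transient always accompanies predictive motion, present it as possibly movement-related. The evidence for that explanation is still sparse and correlational, so show each monkey's motion and neural results together.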